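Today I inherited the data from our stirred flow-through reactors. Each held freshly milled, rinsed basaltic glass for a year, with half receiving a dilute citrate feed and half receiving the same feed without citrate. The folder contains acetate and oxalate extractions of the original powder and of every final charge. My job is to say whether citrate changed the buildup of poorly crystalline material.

I must compare the citrate reactors with the citrate-free reactors run equally long, taking the difference in mean yield per gram and its uncertainty across replicates. The original powder makes a misleading zero. Its extractability, probably raised by milling, wears away under flow, so subtracting it could give negative values even where precipitates grew. Rinsing does not prevent this.

I will show original and final values simply as acetate-extractable and oxalate-extractable amounts. My conclusion will concern citrate's relative effect on those pools, since they cannot establish absolute buildup.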